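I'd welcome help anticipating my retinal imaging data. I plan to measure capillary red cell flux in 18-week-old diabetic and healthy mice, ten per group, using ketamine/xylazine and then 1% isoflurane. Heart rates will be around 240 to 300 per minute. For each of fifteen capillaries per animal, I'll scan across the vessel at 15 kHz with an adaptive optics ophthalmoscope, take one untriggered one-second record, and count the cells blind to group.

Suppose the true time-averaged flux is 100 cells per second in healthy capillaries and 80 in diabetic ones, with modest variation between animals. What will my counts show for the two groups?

At 80 to 100 cells per second, successive cells arrive about 150 to 190 scan lines apart, so the scan rate is ample for counting them individually.

An untriggered record could misrepresent pulsatile flow by catching more of one cardiac phase than another. However, one second at 240 to 300 beats per minute contains four to five cycles. Complete cycles average out, leaving only the partial beat. For an illustrative sinusoidal swing of ±30%, the worst error is roughly 2%, far below the 20% group difference. Because the starting phase is arbitrary, that error also favours neither group.

Irregular cell spacing and slower flow fluctuations add more scatter. A rough Poisson estimate gives 9 to 10 cells per record, falling to about 2.5 cells per second across fifteen capillaries. Real differences between capillaries will widen this, but should not shift the expected means.

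The counts should therefore average close to 100 cells per second in healthy mice and 80 in diabetic mice. Individual capillaries will overlap considerably, but with ten animals per group and modest variation between them, the roughly 20% reduction should be evident without cardiac triggering.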